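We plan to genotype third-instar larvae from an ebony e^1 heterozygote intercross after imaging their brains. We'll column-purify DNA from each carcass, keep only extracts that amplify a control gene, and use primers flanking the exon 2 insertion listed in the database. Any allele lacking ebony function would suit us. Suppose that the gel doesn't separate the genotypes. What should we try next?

Poor DNA is the usual suspect, but your control gene screens that out. I'd look at the fact that the target comes from a written description. A mutant can look exactly right without carrying the lesion on record, and an assay for that lesion then reports mutants as normal.

Here the record is the exon 2 insertion. If your stock doesn't match it, every larva will probably read as wild type, and about three quarters will be mislabelled.

This can happen with e^1, which can give a wild-type-sized product across that site. Nobody knows why, and results differ between labs, so first run your primers on dark homozygous adults. A normal-sized band rules out the assay. Adding a transposon primer won't rescue it, since homozygotes would keep that band.

In that case, move to e^11, which has a deletion of about 500 bp and no detectable Ebony protein. Locate the deletion with overlapping amplicons, sequence the shortened one, and put primers outside both breakpoints. A 900 bp wild-type product should become about 400 bp. Before imaging, make sure that known heterozygotes show both bands.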